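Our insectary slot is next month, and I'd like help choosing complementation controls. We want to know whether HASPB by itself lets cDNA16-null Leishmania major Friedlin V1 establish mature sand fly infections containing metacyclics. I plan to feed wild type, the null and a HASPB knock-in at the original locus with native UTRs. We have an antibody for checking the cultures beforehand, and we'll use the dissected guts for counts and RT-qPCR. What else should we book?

Book a cage for an intact-locus add-back, and enough flies to use your antibody on gut smears from every group. The smears matter most, because the knock-in can look correct in culture and make RNA in flies without showing any HASPB protein there.

Feed 10^6 early log-phase promastigotes per ml of heat-inactivated rabbit blood and hold the flies at 26°C. On day 12, smear the midguts and fix in 100% methanol. Treat with 0.2% Triton X-100 in PBS, block, and add primary and fluorescent secondary antibodies to all groups together. Identify metacyclics by a body shorter than 14 μm and a flagellum at least double the body length.

Agree on the interpretation beforehand. Failed controls mean that the assay needs fixing. Plenty of unstained metacyclics make a different construct the first thing to try. Few metacyclics and no HASPB leave your question unanswered, as you cannot tell which deficit led to the other. Reserve "HASPB is not sufficient" for a knock-in that stains normally yet fails where the intact locus succeeds.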